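Empty plates would have made me say that the mutations were too rare, and I'd have been wrong. I've been reading about Bacillus subtilis stripped of its usual way of assimilating ammonium. Bypass mutants are within reach, but their route needs much more ammonium than ordinary agar, designed around the native pathway, provides. A setup built for the efficient case can hide a modest capacity entirely, so it should be questioned before plating more cells.

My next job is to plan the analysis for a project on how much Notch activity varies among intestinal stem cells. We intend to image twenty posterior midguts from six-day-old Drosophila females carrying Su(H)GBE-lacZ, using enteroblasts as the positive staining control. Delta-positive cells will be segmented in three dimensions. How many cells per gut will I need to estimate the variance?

I'm also about to scale up a test proven only on its strongest subject. The reporter is my ordinary agar, enteroblasts are the native pathway, and stem cells are the bypass. With this reporter they sit at background, so more cells would give me a precise variance of noise, and I might call them uniformly inactive. I can't copy the bacterial fix by supplying more signal, because the resting level is my subject.

Stem cells are known to have low Notch activity that E(spl)mβ-lacZ picks up, along with a far stronger enteroblast signal, so I'll change to that line. I'll set the exposure to separate stem cells from reporter-free controls, adding a lower, cross-calibrated one if enteroblasts saturate. Eroded masks should limit false variation from bright neighbours. I'll choose cell numbers from an mβ pilot, once I've confirmed that adult-restricted Notch RNAi removes the weak signal.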